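Knocking down the trafficking protein Sec22b is meant to test whether immune cells need deliveries from the endoplasmic reticulum to display ingested antigen. Yet it can also nearly eliminate endosomes carrying the enzyme IRAP, possibly through misrouting. Losing IRAP itself impairs display, so the intended route may receive too much credit.

The general difficulty is that cellular jobs share equipment. An intervention named for one job may stop several, while routine controls look normal.

Exercise.

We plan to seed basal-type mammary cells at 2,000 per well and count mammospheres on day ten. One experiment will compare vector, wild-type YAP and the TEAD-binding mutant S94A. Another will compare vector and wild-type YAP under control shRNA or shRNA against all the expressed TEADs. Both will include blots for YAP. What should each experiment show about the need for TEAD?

Solution. The design treats an altered binding surface as equivalent to a missing partner, which holds only if nothing else important uses that surface. S94A corresponds to the Sec22b knockdown, and TEAD binding to the intended route. The unnoticed loss, corresponding to IRAP, is association with serum response factor (SRF), which supports sphere formation. A normal YAP blot cannot reveal it.

Expect disagreement. S94A fails to induce spheres, falsely suggesting that TEAD is essential, whereas TEAD depletion increases them. That increase is a fact about these cells, which the analogy could not predict.

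Because S94A is not TEAD-specific, base the conclusion on depletion with wild-type YAP. Confirm that CYR61 and ANKRD1 fall, then compare YAP minus vector in each background. An undiminished effect argues against a requirement. Since hairpins can have side effects too, check that shRNA-resistant TEAD reverses the increase.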